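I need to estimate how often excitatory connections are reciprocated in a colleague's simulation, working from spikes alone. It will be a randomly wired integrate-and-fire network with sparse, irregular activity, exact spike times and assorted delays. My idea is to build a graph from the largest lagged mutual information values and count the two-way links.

A rushed count would include links that don't exist. Mutual information is blind to sign, so anticorrelated pairs, most of them unconnected, would take many top places. I need to keep only positively correlated directions.

A badly chosen lag could also turn a real link negative. I'll therefore start with 1 ms cross-correlograms and try signing each direction at its own peak. From the positive scores I'll regress out background (source's mean output score times target's mean input score, omitting that pair). I'll count reciprocal links after checking this pipeline on similar simulations with known wiring.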